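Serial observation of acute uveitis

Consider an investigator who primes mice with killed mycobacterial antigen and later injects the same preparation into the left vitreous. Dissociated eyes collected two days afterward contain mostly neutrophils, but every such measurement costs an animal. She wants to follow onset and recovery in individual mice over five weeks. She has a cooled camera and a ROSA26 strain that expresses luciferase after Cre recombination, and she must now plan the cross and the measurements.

The choice of Cre driver matters most, and here it should be LysM-Cre. S100A8-Cre is nominally more specific for neutrophils, yet it can leave the two eyes indistinguishable in life even when the inflamed globe glows after removal. Its exposed skin emits light before disease begins and may mask the eye, although the cause is unproven. A driver must therefore be judged by its contrast in the intact animal.

1. Breed the reporter on an albino background if possible, since pigment absorbs light.
2. Image before induction. Exclude mice whose ocular signal lies more than two standard deviations from their genotype's mean.
3. Inject luciferin from a single aliquoted batch ten minutes before imaging. Dilate the pupils with phenylephrine, and cover the ears and snout.
4. Average three or four exposures, beginning at three minutes each and adjusting for brightness. Expect repeats to differ by up to about a fifth.
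5. Measure flux over both eyes and the fur on top of the head.
6. Calculate D = (inflamed eye flux − fellow eye flux) / fur flux for each session. The entire head can brighten severalfold between sessions, so an eye's raw rise from baseline exaggerates inflammation.

The preference for LysM rests on limited evidence from one model, so run this sequence as a pilot first. D should exceed baseline and sham-injected values and follow the course shown by flow cytometry, typically an early peak that fades over weeks. Confirm disease by optical coherence tomography. If diseased eyes give no contrast, image the excised globes with periocular tissue removed. A difference that emerges only then points to masking.

LysM labels myeloid cells broadly, so the neutrophil share requires a separate measurement. D is a relative index that neither gives cell counts nor distinguishes inflammation inside the eye from inflammation around it.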